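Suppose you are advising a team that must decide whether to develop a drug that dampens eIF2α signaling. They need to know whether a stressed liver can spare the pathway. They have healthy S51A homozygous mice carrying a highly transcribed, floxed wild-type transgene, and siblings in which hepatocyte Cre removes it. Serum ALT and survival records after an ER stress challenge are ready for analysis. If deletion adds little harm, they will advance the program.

Ask yourselves what a small difference would mean. Perhaps the liver can spare the pathway. Or perhaps both groups are short of it, and the team is about to draw a false conclusion about safety.

How could a healthy mouse be short of it? A large excess of message may add only a little protein, and the mutant protein is still there competing. Life in a quiet cage asks little of this pathway. Under acute stress, the same mouse may die, merely later than its sibling.

So the decision needs littermates with a native wild-type allele. Have the team breed heterozygous and homozygous carriers, each with and without Cre, and measure harm against the Cre-negative heterozygotes. They should pilot the entire time course with close monitoring and humane endpoints, following phosphorylation, CHOP, ALT, AST, and cell death. Then they should sample before the frailest group declines.

We have little evidence on how often rescue falls short. Until the rescued homozygotes match the heterozygotes in signaling, injury, and survival, treat them as possible partial mutants.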